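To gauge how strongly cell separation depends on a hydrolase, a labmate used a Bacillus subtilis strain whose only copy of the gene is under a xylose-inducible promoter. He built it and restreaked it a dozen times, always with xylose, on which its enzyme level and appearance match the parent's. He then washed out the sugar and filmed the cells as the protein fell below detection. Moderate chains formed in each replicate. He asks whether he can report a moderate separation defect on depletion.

Yes, he can. Repeated restreaking is a concern when cells are propagated without a separation enzyme, because the defect can fade even though sequencing finds no suppressor. His strain, however, had normal enzyme levels throughout construction and all twelve restreaks. There was no shortage to adapt to until the washout, and he filmed from that point. Rebuilding the strain for a passage comparison is unnecessary. He should compare chain-length distributions with those of the xylose-fed control in the usual way and report them against time since washout.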